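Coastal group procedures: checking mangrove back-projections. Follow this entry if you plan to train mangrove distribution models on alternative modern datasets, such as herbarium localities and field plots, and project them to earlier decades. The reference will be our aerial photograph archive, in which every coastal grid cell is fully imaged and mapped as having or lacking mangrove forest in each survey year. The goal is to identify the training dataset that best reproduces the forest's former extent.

A hindcast score depends on what a recorded absence means, and in this archive it means that the whole cell was seen in a known year and held no mangrove forest.

Fossil absences are different, because a species can be missing from a deposit despite having lived there. That tempts people to discard species-poor sites, which lowers specificity, the true skill statistic (TSS) and AUC in hartebeest hindcasts scored against Holocene African faunas. Fossil projects therefore report unfiltered scores with a series of richness cutoffs. Our photographs record the forest directly and involve no species lists, so the standard evaluation applies.

1. Fit every model with the same algorithm, predictors and grid. Differences in performance can then be attributed to the training data.

2. Set each threshold to maximise sensitivity plus specificity on modern data. This keeps the archive independent of the choices it is meant to test.

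3. Project each model to the survey years and pair every cell with its mapped state in the matching year. The photographs are dated exactly, so each observation belongs to one projection.

4. Count forested cells predicted suitable (TP), forested cells predicted unsuitable (FN), unforested cells predicted suitable (FP) and unforested cells predicted unsuitable (TN). Use all cells, since all were observed completely.

5. Calculate sensitivity as TP/(TP + FN), specificity as TN/(TN + FP) and precision as TP/(TP + FP). These distinguish a model that misses forest from one that predicts too much.

6. Calculate TSS as sensitivity plus specificity minus one, and obtain AUC from the continuous predictions. The first summarises the thresholded map, and the second shows how well cells are ranked.

7. Report one table for the full archive, so that all models are judged on identical cells, and adopt the training dataset with the best discrimination.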